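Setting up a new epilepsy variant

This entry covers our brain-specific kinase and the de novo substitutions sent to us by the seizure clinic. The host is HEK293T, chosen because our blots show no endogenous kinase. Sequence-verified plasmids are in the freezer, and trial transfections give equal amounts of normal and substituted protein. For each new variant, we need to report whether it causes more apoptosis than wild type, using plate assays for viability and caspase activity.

1. Measure the kinase's functional or binding paralogs in the host. A redundant relative may make added wild type lethal, so a simple comparison could miss a harmful variant. Skip knockdown if none is appreciably expressed.
2. Plan vector, wild type and variant under both control and paralog siRNA. Masking has little evidence behind it so far, and these six conditions test whether it affects our kinase.
3. Start with 7.5 nM siRNA and add plasmid at 1 µg/mL 24 hours later, so depletion comes first. Leave overnight and allow 24 hours of recovery. Adjust doses to keep vector cells healthy, as they now lack both proteins.
4. Run both assays and blot sister wells, because incomplete depletion or unequal expression confounds the result.
5. Normalize to vector given the same siRNA and test the construct-by-siRNA interaction across independent experiments. Toxicity that survives knockdown only with the variant points to a gain of function, since an inactive kinase should behave like vector.
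6. Confirm with another siRNA to check specificity, and with patient and corrected cells to exclude overexpression artifacts.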